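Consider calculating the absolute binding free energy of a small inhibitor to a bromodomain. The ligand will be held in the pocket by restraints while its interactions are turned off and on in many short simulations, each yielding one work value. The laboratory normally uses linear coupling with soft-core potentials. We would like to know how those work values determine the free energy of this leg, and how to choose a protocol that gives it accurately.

Finite-speed switches require, on average, more work than the free-energy change. Thus ⟨W_forward⟩ = ΔG + D_forward and ⟨W_backward⟩ = −ΔG + D_backward. Adding cancels the unknown ΔG, leaving the mean dissipation

D = (⟨W_forward⟩ + ⟨W_backward⟩)/2.

The forward and sign-reversed backward distributions cross at ΔG, but their means lie 2D apart, so large D hides the crossing.

For small molecules switched rapidly in water, linear coupling nearly always gives larger D than negative-smoothness enveloping distribution sampling (EDS):

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Using the means μ and standard deviations σ of U_B−U_A in end states A and B, take E = (1−λ)μ_A + λμ_B and initially s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Retain soft cores, and add μ_B to the A-to-B estimate.

That advantage has not been established in protein pockets, so measure D. Run 50–100 switches per direction with each protocol, matching snapshots, soft cores and duration, and bootstrap the errors. Adopt EDS for the bromodomain if its D is clearly smaller and its distributions overlap. Otherwise, stay linear, with switches long enough to overlap.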